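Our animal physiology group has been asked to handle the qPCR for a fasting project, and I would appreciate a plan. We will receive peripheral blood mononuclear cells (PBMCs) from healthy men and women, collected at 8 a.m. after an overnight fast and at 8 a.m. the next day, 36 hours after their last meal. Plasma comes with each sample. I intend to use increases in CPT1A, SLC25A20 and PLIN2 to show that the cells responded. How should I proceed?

Your panel fits these samples. It causes trouble when transferred to PBMCs from mice fasted for 24 hours, in which Cpt1a and Slc25a20 do not clearly increase and Plin2 declines. There you would rely on repression of Srebf1, Insig1 and Scd1. Your cells are human, so proceed with the usual readout.

1. Keep all three targets and expect them to rise. Fasting releases fatty acids, which activate PPARα, the receptor that regulates these genes.

2. Validate any additions in human PBMCs. Markers from your animal work may not transfer. SCD, for example, shows no clear change over this interval in people.

3. Keep both draws at 8 a.m. and record the time of the last meal. A consistent overnight baseline makes donors comparable, while the matched hour limits circadian differences. Ask the clinic to process both draws in the same way.

4. Run a few pairs first. The evidence is limited and results differ among laboratories, so check that the increases appear in your hands. This also tells you their approximate size, whether each transcript is readily detected and whether the reference genes are stable.

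5. Compute ΔCt = target Ct − mean reference Ct. For each donor, ΔΔCt = 36-hour ΔCt − overnight ΔCt. The fold change is 2^(−ΔΔCt), which should be above one. Base your conclusion on the group, as individuals will vary.

6. Use the plasma to verify the fast. Glucose and insulin should be lower at the second draw, and β-hydroxybutyrate should be higher.

If the plasma changes and the three transcripts rise, report that the cells responded. If only the plasma changes, review baseline timing, detection limits and cell composition. Describe the result as a change in bulk PBMC expression, because this assay cannot separate regulation inside cells from altered proportions of cell types.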